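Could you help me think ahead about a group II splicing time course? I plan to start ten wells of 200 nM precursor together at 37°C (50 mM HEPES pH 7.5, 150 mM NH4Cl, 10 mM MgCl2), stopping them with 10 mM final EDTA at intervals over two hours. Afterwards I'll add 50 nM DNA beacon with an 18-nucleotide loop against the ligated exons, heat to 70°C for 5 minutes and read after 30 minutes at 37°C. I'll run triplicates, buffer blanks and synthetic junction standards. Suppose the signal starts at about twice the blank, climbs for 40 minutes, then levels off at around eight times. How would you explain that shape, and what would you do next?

A starting signal of twice the blank is consistent with slight beacon opening by precursor or a little product formed during RNA preparation. The rise is what accumulating ligated exons should give.

Could splicing continue with EDTA only equimolar to magnesium? EDTA binds magnesium with roughly micromolar affinity near this pH, leaving roughly 0.1 to 0.2 mM free. Even a few percent pipetting error leaves well under 1 mM, below the several millimolar these introns generally need. The stop should hold, and the low early readings agree.

The plateau is where either the reactive precursor or the free beacon runs out, since 50 nM beacon can report only a quarter of your RNA. Your standards will tell you which.

The curve therefore shows real, time-dependent splicing. Next, convert it to product concentration using the standards. If eight times blank lies within their linear range, fit an exponential with an offset for the rate and endpoint. If it matches their ceiling, repeat the readout on samples diluted about fivefold before fitting.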